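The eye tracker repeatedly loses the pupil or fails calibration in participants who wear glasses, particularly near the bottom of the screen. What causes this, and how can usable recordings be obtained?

The usual cause is infrared light reflecting off the lenses and masking the pupil or corneal reflection. Near the bottom of the screen, the lower rim, a drooping eyelid or the reading zone of varifocals can also interfere. Watch the live eye image while the participant looks at the bottom corners, and fix what you see.

- If glare crosses the pupil, tilt the glasses slightly by raising the arms at the ears, or change the camera or illuminator angle. Clean the lenses and block sunlight.
- If the rim blocks the eye, push the glasses up the nose and adjust the chair or camera height.
- If lids or lashes cover the pupil, raise the screen a little and ask for no mascara.
- If the image jumps or distorts low in the lens, suspect bifocals or varifocals, and ask for single-vision glasses or soft contact lenses.

Then use a chin rest, reset the detection thresholds and run a nine-point calibration, aiming for validation errors under about one degree, including the bottom row. Recalibrate whenever the glasses move.

If it still fails, track only the better eye, or confine both calibration and stimuli to the central 70 to 80% of the screen for everyone. Record data loss by screen region, since missing samples can masquerade as a lack of looking.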